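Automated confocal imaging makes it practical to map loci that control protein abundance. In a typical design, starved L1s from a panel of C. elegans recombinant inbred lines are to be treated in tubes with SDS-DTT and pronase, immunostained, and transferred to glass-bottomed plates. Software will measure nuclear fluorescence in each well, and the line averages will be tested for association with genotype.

The customary choice is one digestion time set on wild type, but this risks mapping antibody access along with protein abundance. Strains appear to require about 7 to 30 minutes, a range resting on informal observation. Pilot every line blind, with duplicate size- and age-matched pellets on two days. From before 7 minutes, inspect a drop every few minutes, stopping with nine volumes of egg buffer as fragments and single cells become more numerous. Use a shared time with spot checks if the pilots coincide, and otherwise stop each tube by eye.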